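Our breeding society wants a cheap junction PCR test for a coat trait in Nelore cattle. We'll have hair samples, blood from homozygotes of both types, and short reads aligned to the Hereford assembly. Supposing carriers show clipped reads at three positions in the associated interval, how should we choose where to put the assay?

A junction assay needs a physical location, and yours would be inferred from another breed's genome. Sequence absent from a reference still yields reads, which may be parked on a similar repeat with their unmatched ends clipped. This produces a tidy, carrier-specific signal where nothing has changed.

A single Nelore segment missing from the Hereford could therefore account for all three positions. Primers flanking an intact one would give the same band in every animal, and you would pass carriers as clear.

Even the sharpest cluster may not be a breakpoint, so find the junction before designing for it. Use the blood DNA for long-range PCR across all three sites in both homozygous types, allowing for products many kilobases oversize, and sequence them with long reads. Add the recovered allele to the reference, remap, and confirm that all three clusters go. Put your assay across a junction that carrier reads now cross unclipped.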